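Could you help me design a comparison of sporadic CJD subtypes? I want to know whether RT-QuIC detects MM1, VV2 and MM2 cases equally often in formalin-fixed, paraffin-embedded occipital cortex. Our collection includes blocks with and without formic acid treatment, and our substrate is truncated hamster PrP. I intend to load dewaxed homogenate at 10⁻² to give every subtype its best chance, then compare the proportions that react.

Your proportions will only mean something if a reaction reliably indicates prions. At least one assay with this tissue and substrate gives signals from some negatives at 10⁻² to 10⁻³ that overlap with real cases. Counting every rise could flatter a poorly detected subtype. The first three steps matter most.

1. Exclude carry-over before optimizing anything. Deface every block with an unused blade and take the sample with another. Go back to the block in this way for suspect results, because contamination in a homogenate can survive any number of reruns.

2. Titrate known positives and dozens of prion-negative brains from 10⁻² to 10⁻⁸. Match the negatives to your cases for formic acid treatment.

3. Select the single dilution that separates the groups best, with 10⁻⁴ as your first candidate. To prepare it, dilute 10% homogenate 1:1,000 in PBS with 0.1% SDS and 1× N-2. Add 2 µL to 98 µL of reaction mix.

4. Run four wells per sample. Require at least two to rise, with mean maximum fluorescence above the negatives' mean plus five standard deviations at that dilution. If just one rises, add four wells and judge all eight. Recut anything that reacts again, even if its average falls short.

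5. Check whether you can afford more tissue, since 10⁻⁴ detects most sporadic CJD across several subtypes but misses some weak cases. Run several cleanly cut negatives in quadruplicate at 10⁻², 10⁻³ and 10⁻⁴ beside a weak positive. Include unseeded wells, which must remain flat. Consider heavier loading only if the concentrated negatives stay flat and the positive amplifies.

6. Verify your dilution and threshold on independent positives and dozens of matched negatives.

Then compare subtypes at that dilution, stating it beside each detection rate. List cases that react only at an unvalidated 10⁻² or 10⁻³ separately, and have them confirmed by another method.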